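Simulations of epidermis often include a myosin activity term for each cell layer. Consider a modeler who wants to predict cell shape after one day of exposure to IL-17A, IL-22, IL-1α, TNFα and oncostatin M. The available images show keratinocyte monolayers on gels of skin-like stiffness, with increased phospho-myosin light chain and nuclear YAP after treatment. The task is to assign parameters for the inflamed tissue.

Importing the monolayer ratio risks moving the parameter in the wrong direction. Stratified epidermis can lose myosin phosphorylation under the same treatment, however well the gel matches its stiffness. YAP enters nuclei in either case and offers no calibration. Instead, stain reconstructed epidermis for phospho-Ser19 and phospho-Thr18/Ser19 light chain, subtract background, and calculate treated/control intensity for each layer. Assume a decline provisionally, and confirm it in independent cultures because the evidence is sparse. Represent junction weakening separately, and obtain mechanical measurements before converting staining into tension.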